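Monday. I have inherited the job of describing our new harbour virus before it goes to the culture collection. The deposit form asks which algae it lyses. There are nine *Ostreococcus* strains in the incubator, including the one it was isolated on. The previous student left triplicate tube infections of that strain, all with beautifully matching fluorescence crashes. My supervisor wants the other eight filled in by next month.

Those triplicates cannot tell me whether tubes will work for the rest. A very susceptible isolation host tends to lyse in any format, while a less susceptible strain can stay green in liquid yet clear in soft agarose. Occasionally it goes the other way. I therefore need both assays on all nine, with one lysate, shared starters and identical light and temperature.

I'll embed exponentially growing cells in 0.15% agarose, add duplicate 3 µl spots and grade clearing on day seven. Tubes get 10^6 cells and 10^7 particles per ml. I'll plot infected over control fluorescence for fifteen days, watching for late decline or regrowth.

Virus might multiply without visible lysis, so I also want ln(final/initial particle concentration) for every culture, confirming rises by titration on the isolation host against a cell-free control.

What if the assays disagree? Neat lysate might clear a spot without replicating, so I'll repeat with dilutions and look for discrete plaques. The form will list plate lysis, liquid lysis and production separately, with repeatable conflicts marked assay-dependent and double negatives marked "no detected lysis."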